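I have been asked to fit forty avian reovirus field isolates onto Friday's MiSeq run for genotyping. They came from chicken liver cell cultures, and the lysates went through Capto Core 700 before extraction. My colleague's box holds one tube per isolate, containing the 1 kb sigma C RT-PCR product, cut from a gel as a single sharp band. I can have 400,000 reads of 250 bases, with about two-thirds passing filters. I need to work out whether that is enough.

Field isolates from chicken cells make me think of host carryover. When whole genomes are prepared using resin and single-primer amplification, plenty of chicken RNA reaches the library, and only a few reads in a hundred are typically viral. For that job I would deplete rRNA before reverse transcription and distrust any yield taken from a vaccine control.

These tubes, however, hold gel-purified products of a gene-specific PCR. Two specific primers selected the target, and cutting out the band left the host background behind. There is no rRNA worth removing, so I can use our ordinary amplicon budget.

For 200× depth, assuming 90% of reads are on target, I need 200 × 1,000 / (250 × 2/3 × 0.9), or about 1,300 reads per isolate. Forty come to roughly 53,000, which leaves generous room for uneven pooling.

I will quantify the products, fragment and index them, and pool equal molar amounts for Friday. Afterward, I will check coverage across each amplicon and assign the genotypes as usual.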